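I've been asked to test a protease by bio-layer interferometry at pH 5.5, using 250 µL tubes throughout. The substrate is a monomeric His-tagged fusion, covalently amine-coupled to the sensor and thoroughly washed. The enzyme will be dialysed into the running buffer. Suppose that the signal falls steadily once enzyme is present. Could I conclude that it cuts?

Most people would ask about a buffer mismatch, but dialysis takes care of that.

What catches my eye is a loaded surface in a volume chosen for convenience. Where material comes loose, its staying or leaving can govern the reading. A reused glucose electrode fades, possibly because its product lingers on the metal. Likewise, His-tagged protein on Ni-NTA at this pH leaches in a tube, imitating cleavage, yet holds level in a 4 µL drop, probably by rebinding.

That needs intact substrate to detach, though. Mine is held by amide bonds, which this mild acid won't break, and its tag anchors nothing. A drop would have no escaped substrate to return.

So I'll keep the tubes, record the baseline, add enzyme and fit the early slope. A fall beyond my ordinary buffer blank means that the preparation cuts the substrate.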